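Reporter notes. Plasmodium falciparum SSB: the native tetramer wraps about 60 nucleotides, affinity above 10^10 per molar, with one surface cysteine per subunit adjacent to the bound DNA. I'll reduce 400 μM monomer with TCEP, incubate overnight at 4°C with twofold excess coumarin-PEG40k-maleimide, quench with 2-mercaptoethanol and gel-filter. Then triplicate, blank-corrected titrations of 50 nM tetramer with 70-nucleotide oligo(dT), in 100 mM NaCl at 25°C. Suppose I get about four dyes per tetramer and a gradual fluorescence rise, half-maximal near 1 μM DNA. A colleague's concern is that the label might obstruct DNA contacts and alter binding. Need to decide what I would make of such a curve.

I'll start with what native binding would look like. With a dissociation constant below 0.1 nM and one 70-mer per tetramer, 50 nM protein should give a nearly linear rise, half-maximal at 25 nM oligo, with a sharp corner near 50 nM. A gradual curve centred on 1 µM implies binding at least ten thousand times weaker.

Could bookkeeping explain it? A 25 nM midpoint is 1.75 µM in nucleotides, so I would confirm the units, but that mistake would preserve the sharp corner. Having only some active protein would move the corner earlier. Neither explains a gradual, late rise.

That leaves obstruction. A small coumarin beside the DNA might well be tolerated, but each dye here brings 40 kDa of PEG. Four add 160 kDa, more than the tetramer itself, and each coil has a hydrodynamic radius of roughly 6 nm, anchored beside the path the DNA must wrap along. The affinity loss requires about 5.5 kcal/mol or more, only around 1.4 per subunit, which such crowding could plausibly supply. Four dyes per tetramer tells me nothing about retained function.

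I would side with the colleague and read the curve as badly impaired binding by the conjugate, with an apparent dissociation constant near 1 µM and possibly incomplete wrapping. It would be a poor reporter for nanomolar DNA. I would relabel with a small coumarin maleimide lacking PEG and look for the 50 nM breakpoint, then compete it against unlabelled SSB to check its affinity.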